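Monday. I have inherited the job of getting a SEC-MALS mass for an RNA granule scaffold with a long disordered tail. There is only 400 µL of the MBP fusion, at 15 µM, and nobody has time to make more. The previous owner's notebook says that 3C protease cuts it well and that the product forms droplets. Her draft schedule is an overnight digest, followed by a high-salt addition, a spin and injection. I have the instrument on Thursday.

I cannot afford to assume salt will dissolve this. Yeast Edc3 and Pat1 droplets survive salt and glycerol, and appear at submicromolar concentrations, but give way to arginine. If mine are similar, the pre-injection spin removes my sample. The overnight wait worries me too, because a day of ageing raises the arginine requirement, and fibrillar material may never come back.

Only a few proteins have been examined this way, so today I will spend a little fusion on finding out. Before the droplets are an hour old, I will give them pH-adjusted arginine at 0, 50, 100, 250, 500 or 750 mM, with salt and glycerol in parallel and protein held constant. After microscopy and a spin, recovery is the cleaved band in the supernatant over that in the same volume unspun.

I want the smallest dose that recovers nearly everything. If 3C tolerates it, Thursday's digest will contain it from the start, as will the running buffer. Arginine might loosen native oligomers, so I should reserve enough for a second concentration.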